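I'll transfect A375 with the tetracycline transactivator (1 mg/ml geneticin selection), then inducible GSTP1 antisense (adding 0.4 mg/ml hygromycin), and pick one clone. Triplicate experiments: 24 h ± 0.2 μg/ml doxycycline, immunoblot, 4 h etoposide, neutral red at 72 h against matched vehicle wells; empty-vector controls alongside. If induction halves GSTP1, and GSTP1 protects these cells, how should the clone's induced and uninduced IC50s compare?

The induced cultures should have the lower etoposide IC50, with their survival curve shifted left. Halving a protective protein lets each dose do more harm, although the shift need not be exactly twofold.

Two rounds of selection and cloning could leave this clone with different efflux or detoxifying capacity from parental A375. However, both arms come from the same clone and share that history, so it cannot create a difference between them. It would have to abolish GSTP1's protection to remove the shift, and protection is the premise here. The empty-vector cells should show essentially no change with doxycycline, leaving GSTP1 knockdown as the explanation for the greater sensitivity.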